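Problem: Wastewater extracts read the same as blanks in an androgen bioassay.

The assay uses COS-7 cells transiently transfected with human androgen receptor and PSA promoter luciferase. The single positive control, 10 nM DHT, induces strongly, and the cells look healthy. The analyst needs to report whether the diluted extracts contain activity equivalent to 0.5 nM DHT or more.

Retest the extracts with a reporter containing two hormone response elements and a TATA box. The PSA promoter can stay nearly silent at 1 nM DHT and then climb steeply, so neither tight receptor binding nor a bright 10 nM control establishes sensitivity at 0.5 nM. Sensitivity varies among laboratories, so check both reporters with vehicle and 0.1, 0.5, 1, 3 and 10 nM standards. Report an extract as below your limit only if 0.5 nM DHT, both alone and spiked into that extract, reads clearly above the unspiked sample.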